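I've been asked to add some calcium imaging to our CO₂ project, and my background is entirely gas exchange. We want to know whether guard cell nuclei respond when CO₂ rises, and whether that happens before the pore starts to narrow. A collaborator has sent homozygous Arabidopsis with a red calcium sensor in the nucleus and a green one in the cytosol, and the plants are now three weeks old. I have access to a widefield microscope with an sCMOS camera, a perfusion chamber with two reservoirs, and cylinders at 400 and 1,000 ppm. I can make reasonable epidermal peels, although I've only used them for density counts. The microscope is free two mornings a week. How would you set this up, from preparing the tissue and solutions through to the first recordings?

I'd record both sensors and the pore together, after confirming that your peels close to CO₂.

1. At four to five weeks, stick lower epidermis to the chamber coverslip with silicone medical adhesive.
2. Open the stomata for two hours at 150 µmol m⁻² s⁻¹ in 10 mM KCl, 50 µM CaCl₂ and 10 mM MES, pH 6.15, starting before your booking.
3. For recording, omit the CaCl₂, since even 20 µM can drive nuclear spikes that would obscure the onset. Bubble this buffer with each cylinder for at least 30 minutes and throughout. Check that the pH matches, and use short lines, avoiding silicone, which leaks CO₂.
4. Perfuse at 1 to 2 mL per minute, timing arrival with dye.
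5. At 40× with 2 × 2 binning, capture red, green and brightfield every five seconds. Keep blue excitation low, since it opens stomata and can brighten some red sensors.
6. Settle for 15 minutes in full buffer at 400 ppm. Switch to recording buffer for five minutes of baseline, keeping calcium withdrawal short, then record 30 at 1,000. Finish with 10 mM CaCl₂ as a positive control.
7. Plot background-subtracted ΔF/F₀ alongside pore width, defining both onsets beforehand.

Use the first morning to check baselines and brightfield closure with and without calcium, since sensors may differ and CO₂ closure may need it. If it does, restore calcium with the CO₂ step and compare against restoration alone. If closure is weak in both, try leaf pieces, since mesophyll strengthens the response. Guard cells can also spike spontaneously, so alternate real runs with switches between two 400 ppm reservoirs, across at least four plants.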